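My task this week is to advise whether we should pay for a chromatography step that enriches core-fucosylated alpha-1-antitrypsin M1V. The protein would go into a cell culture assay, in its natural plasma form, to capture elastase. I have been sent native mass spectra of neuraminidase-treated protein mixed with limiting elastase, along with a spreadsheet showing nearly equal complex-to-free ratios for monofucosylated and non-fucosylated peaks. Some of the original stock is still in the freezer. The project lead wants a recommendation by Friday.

The spectra come from desialylated protein, while the cells will receive sialylated protein. That difference could reverse my advice. In M1V, core fucose gives an advantage in forming elastase complexes that disappears with the sialic acids, even though the fucose peak stays visible. The spreadsheet would look flat whether or not enrichment was worthwhile.

I will thaw the stock and run untreated and fully digested aliquots side by side, with equal limiting elastase, in three independent experiments. For resolved pairs separated by one fucose, 146 Da, I will calculate R = complex/free intensity and then F = R(monofucosylated)/R(non-fucosylated). The digested F should sit near one. Only the untreated F belongs in the purchasing decision.

If that value exceeds one by more than our tolerance, allowing for uncertainty, I will recommend a small enrichment pilot with a direct elastase inhibition test. An intensity ratio is not a binding constant, so I cannot promise a matching gain in culture. If the untreated peaks do not resolve, I will say that these data cannot decide the purchase.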